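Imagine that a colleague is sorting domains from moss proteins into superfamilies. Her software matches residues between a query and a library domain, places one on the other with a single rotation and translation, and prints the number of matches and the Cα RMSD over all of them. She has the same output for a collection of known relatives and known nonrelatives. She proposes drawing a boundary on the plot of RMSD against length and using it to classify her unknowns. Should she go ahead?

Ask what was allowed to move before the distances were measured. When a program repositions fragments separately, even unrelated domains can achieve a low RMSD, because small pieces of proteins often look alike. In that case we would keep the matches and refit the original coordinates as one body.

Her program, however, used one rotation and one translation, and it counted every match. Differences in overall arrangement are already in her numbers. She can use them as printed.

So she draws her line in the ordinary way. With N matches, the score is RMSD minus m times N, and low scores suggest common ancestry. She picks the slope and threshold that exclude the most nonrelatives in training while keeping perhaps nine relatives in ten. She then tests that boundary on superfamilies she set aside, counting difficult decoys separately from easy random pairs.

The normal cautions remain: a hinged relative may score badly, and a shared fold need not mean shared ancestry. Her plan is sound.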